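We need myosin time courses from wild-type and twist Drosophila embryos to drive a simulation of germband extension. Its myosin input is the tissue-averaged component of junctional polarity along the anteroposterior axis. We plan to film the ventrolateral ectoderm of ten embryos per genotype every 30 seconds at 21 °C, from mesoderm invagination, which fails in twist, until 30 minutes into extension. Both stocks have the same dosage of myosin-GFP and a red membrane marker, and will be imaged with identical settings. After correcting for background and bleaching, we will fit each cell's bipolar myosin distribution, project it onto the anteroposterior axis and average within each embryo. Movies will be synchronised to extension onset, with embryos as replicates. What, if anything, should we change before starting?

The first thing to settle is which embryos reach the microscope. Only about a quarter from a balanced twist stock will be homozygous, but failed invagination identifies them in the movie. That failure also removes your starting cue, so recording needs to begin at a stage both genotypes share.

Then think about the cells in view. In wild type, the mesoderm moves inside and draws the ectoderm ventrally. In twist, those ventral cells remain at the surface, so a fixed window could include a different population and dilute the average. That would resemble weaker polarity, although your membrane marker lets you track cells and select comparable ectoderm.

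Their fluorescence next becomes a number. Matched dosage, identical settings and your corrections deal with the main brightness artefacts. Medial myosin could contaminate the signal, but sampling along the membrane outlines should largely exclude it. Thirty seconds is short enough for polarity that builds over minutes.

Projection deserves a moment, because it makes strong but misaligned polarity look like weak polarity. That would matter if you were asking how much myosin each cell polarises. Your simulation, however, asks for precisely the anteroposterior component, so misalignment ought to lower the input. Averaging discards spatial pattern, which the model does not use either.

Finally, the curves are aligned in time. Synchronising to extension onset would hide an absolute delay in twist, but a simulation of extension starts from that same event. Treating embryos as replicates avoids counting neighbouring cells as independent, and ten per genotype is reasonable for mean curves.

I would go ahead with the design and analysis as planned, with two small precautions. Start every movie at the end of cellularisation, and define the analysed ectoderm by tracking cells, excluding uninvaginated ventral cells in twist. I am fairly confident that this will give the input your simulation needs, whether or not the genotypes turn out to differ.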